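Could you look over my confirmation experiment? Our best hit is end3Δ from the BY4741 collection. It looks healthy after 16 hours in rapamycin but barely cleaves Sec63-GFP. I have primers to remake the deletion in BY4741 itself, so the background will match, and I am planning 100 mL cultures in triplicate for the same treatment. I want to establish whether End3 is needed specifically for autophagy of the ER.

Expect the remade strain to have too many dead cells to analyze at 16 hours, even in BY4741. End3 matters for normal growth, and your healthy stock has probably gained suppressors during passage. These can restore fitness while leaving the cleavage defect. Larger cultures will not help, because death itself confounds reporter delivery and cleavage. Start building a depletion strain now.

1. Spot fresh knockouts beside the stock and BY4741 at 25 and 37 °C. A true null should be temperature sensitive. If only the new isolates are, plan from their behavior. Suppression remains an inference, and library copies can differ.

2. Stain the fresh isolates for dead cells early and late in rapamycin before scaling up. There is no dependable figure for how many die. Keep the overnight endpoint only if yours stay viable.

3. Otherwise, put auxin-inducible degrons on End3 and its partner Pan1 in cells expressing TIR1. Begin with 250 µM auxin for 90 minutes, verify depletion by blot, and add 200 ng/mL rapamycin. Run vehicle alone, and also give auxin to cells lacking the degrons.

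4. Read the experiment early, since depleted cells may also die overnight. Cleavage is too slow for this window, so image tagged Atg11 and Atg40 at zero and three hours. Count the percentage of Atg11 puncta that coincide with Atg40. Expect about a threefold rise in controls and a smaller one if the step is impaired.

5. That establishes only an early defect. For degradation, use the milder myo5Δ, scs2Δ scs22Δ or osh2Δ osh3Δ mutants at 16 hours. Divide free GFP by free plus fused GFP, and normalize to wild type.

6. Finally, test GFP-Atg8 cleavage under the matching conditions. You can call the defect selective only if bulk autophagy still works.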